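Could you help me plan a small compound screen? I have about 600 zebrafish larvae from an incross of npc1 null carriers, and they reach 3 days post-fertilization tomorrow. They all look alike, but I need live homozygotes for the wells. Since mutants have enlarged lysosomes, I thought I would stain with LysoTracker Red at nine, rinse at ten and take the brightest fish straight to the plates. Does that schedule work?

Move the picking to noon. At ten, normal larvae will be almost as bright as mutants. They also outnumber them three to one, and any you plate could pass for drug rescues. The useful difference is that mutants hold the dye longer.

1. Rinse twice in egg water, then stain for one hour in the dark with 1 µM LysoTracker Red DND-99. Include a separate dish of known wild types.
2. Rinse three times and **leave the larvae in dye-free egg water for two hours**, dark, at 28.5°C.
3. Anesthetize small batches in 0.16 mg/ml tricaine and inspect the olfactory placodes, just in front of the eyes.
4. Check that wild-type placodes have faded. Otherwise, change the water and wait longer.
5. Rinse and plate the larvae whose placodes are still bright.

Expect roughly 150 positives. Far more suggests incomplete washout. Nearly all your picks should be homozygous, but the supporting evidence is limited, so genotype some bright and dim larvae, along with any apparent rescues.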